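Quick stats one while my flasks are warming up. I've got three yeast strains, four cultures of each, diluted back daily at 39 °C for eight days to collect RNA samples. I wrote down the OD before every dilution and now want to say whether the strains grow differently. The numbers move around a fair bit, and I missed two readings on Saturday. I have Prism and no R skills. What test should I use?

Use a one-way ANOVA with Tukey's comparisons, on one growth value per culture. That gives you four replicates per strain, since daily readings from the same flask aren't independent, and averaging smooths out much of the noise.

For sustained growth at 39 °C, choose a late window before testing, say the last four days. Differences may not show for the first day or two in the heat, so including those days can dilute them.

For each day, calculate doublings as log2(OD before dilution / OD just after the previous dilution). The starting OD is either your target or the previous reading divided by the dilution factor. Add up each culture's doublings within your window and divide by the hours those intervals cover.

Leave Saturday's missing readings blank. The cleanest fix is to omit the affected intervals for all twelve cultures, so that everyone is compared over the same days. That includes Sunday's if you can't work out its starting OD.

In Prism, make a Column table with three columns of four values, choose ordinary one-way ANOVA, and compare every mean with every other. Show all twelve points and report the differences with 95% confidence intervals. Plot all the daily values too, and check that they have stopped trending up or down by your window. If they haven't, or you want to test whether the strains diverge over time, use a Grouped table and the mixed-effects model with Geisser-Greenhouse correction, which accepts missing values.

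If the cultures had levelled off before each dilution, compare their mean final ODs over the same window instead and call it yield, because slower strains can catch up overnight.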